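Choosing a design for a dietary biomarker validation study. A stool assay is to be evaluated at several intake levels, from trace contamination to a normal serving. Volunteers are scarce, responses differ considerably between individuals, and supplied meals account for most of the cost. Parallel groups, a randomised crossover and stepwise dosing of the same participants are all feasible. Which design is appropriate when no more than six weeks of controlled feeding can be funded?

I would use stepwise ascending dosing. Each volunteer acts as their own control, so you need fewer people and meals, and small doses carry over little into larger ones, although dose is confounded with time. With gluten, stool peptides can reappear a week or more after a normal serving, even after negative days, and mimic a later trace dose.

Allow a two-week run-in free of the target food, ending with negative stools. That length is a cautious guess. Then give single blinded doses covering zero, trace, low, intermediate and normal intake. For gluten, that might be 0, 10, 50, 500 and 3,000 mg on days 15, 19, 23, 27 and 38. Even twenty completers gives only rough detection rates.

Collect a baseline stool before each dose and every stool for four days afterwards, since transit times vary. First pilot the larger doses in two or three people, sampling well beyond the first negatives. If clearance outlasts your gaps, drop a level and lengthen them. Mark positives that fit two doses as indeterminate and report rates both ways. Analyse with a mixed model, with dose as a fixed effect and participant as random.

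A randomised crossover separates dose from time and is better if your marker reliably clears within days. Balance the order with a Williams design (ten sequences for five levels, so ten or twenty completers). Parallel groups only make sense if the marker persists for weeks.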